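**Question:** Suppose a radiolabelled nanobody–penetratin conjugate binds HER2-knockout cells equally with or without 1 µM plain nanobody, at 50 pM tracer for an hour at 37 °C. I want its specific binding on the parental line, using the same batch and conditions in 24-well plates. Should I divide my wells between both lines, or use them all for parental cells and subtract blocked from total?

**Best answer:** Subtraction credits one target with everything a blocker changes, so it misleads whenever a second process responds too. Aminooxyacetate, meant to stop bacteria making hydrogen sulfide, can actually increase its release, probably by inhibiting enzymes that consume it.

With penetratin conjugates, plain nanobody can reduce binding even on nominally receptor-negative cells, and that drop must be discounted. But this error needs a background that responds to the blocker. Yours doesn't, in the matching knockout under identical conditions, so the correction would be zero.

Take your second option. Run replicate parental wells with and without 1 µM nanobody, and report the difference as specific binding.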